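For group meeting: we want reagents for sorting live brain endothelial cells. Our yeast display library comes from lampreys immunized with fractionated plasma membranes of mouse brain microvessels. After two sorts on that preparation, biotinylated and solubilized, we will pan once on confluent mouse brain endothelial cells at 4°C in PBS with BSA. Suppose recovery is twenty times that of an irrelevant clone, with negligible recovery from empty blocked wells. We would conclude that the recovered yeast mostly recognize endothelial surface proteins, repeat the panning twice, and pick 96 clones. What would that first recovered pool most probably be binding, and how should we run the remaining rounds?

Twentyfold recovery over an irrelevant clone argues for binding through the displayed receptors, and the empty wells rule out much affinity for plastic or BSA. Internalization is no concern with yeast at 4°C. But a well of cultured endothelium contains more than an empty well plus cells. It also holds any collagen, gelatin or fibronectin coating, along with the matrix the cells deposited while reaching confluence. Neither control tests for binding to that deposited material.

Would your library contain such binders? Brain microvessels are wrapped in basement membrane, which is hard to remove completely by membrane fractionation. The lampreys probably saw it, and both sorts used the same preparation, so any matrix proteins surviving solubilization could have been selected again. Lamprey receptors also recognize glycans well, but a surface glycan could still serve for sorting, so that worries me less.

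Confluence is the best argument on your side, since the cells should cover most of the matrix. However, chilling and washing in PBS, especially without calcium, tends to loosen junctions and open gaps. Yeast displaying many thousands of receptors need only small patches of a dense, firmly anchored ligand to survive washing. Two more identical rounds would favour those clones, which may then barely stain dissociated cells.

I therefore expect that much of the first pool, quite possibly most, binds extracellular matrix, with true surface binders mixed in. I'm moderately confident about that dominance, and sure that the recovery ratio cannot distinguish the two.

Before each remaining round, deplete the pool on decellularized matrix from identically grown cultures, then transfer the unbound yeast onto intact cells. When you pick the 96 clones, compare binding to matrix alone with binding to live endothelial cells in suspension, dissociated as they will be for sorting, and keep those that prefer the cells.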